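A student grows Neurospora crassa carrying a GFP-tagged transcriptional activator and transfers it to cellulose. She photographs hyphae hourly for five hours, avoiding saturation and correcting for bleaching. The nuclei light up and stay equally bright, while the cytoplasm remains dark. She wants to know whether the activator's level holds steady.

**Does constant brightness establish a constant level?**

No. GFP resists proteases and can keep glowing after the attached activator is destroyed.

**Wouldn't released GFP light up the cytoplasm?**

Not necessarily. It appears to stay inside nuclei in Trichoderma reesei. Imaging a strain expressing GFP alone helps check this in Neurospora.

**What should she measure?**

She should freeze mycelium at every imaging time and run an equally loaded anti-GFP Western blot, separating full-length fusion from free GFP (27 kDa). If the full-length share of the GFP signal falls, that band must replace brightness as her measure.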